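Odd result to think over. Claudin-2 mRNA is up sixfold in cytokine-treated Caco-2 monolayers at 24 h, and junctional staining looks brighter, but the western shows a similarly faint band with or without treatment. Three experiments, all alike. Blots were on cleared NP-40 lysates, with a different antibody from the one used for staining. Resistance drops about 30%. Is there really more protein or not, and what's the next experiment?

There probably is more protein, and you're discarding it in the pellet, since junctional claudins can resist NP-40 extraction. The mRNA and staining support an increase, and the resistance drop fits, though it isn't specific.

Next, lyse control and treated monolayers directly in 2% SDS buffer with protease inhibitors and sonicate. From parallel filters, prepare your NP-40 supernatant and dissolve its pellet in an equal volume of SDS buffer. Warm at 37°C for 30 minutes, run equivalent proportions on a 15% gel, and transfer to 0.2 µm PVDF. Probe with both antibodies, normalising whole lysates to total protein. If you normally boil, run a boiled aliquot alongside, since heat can aggregate membrane proteins and may be contributing to the faint band.

1. If the band rises in the whole lysate and pellet, extraction was the problem, so use SDS lysis from now on.
2. If it stays faint and flat even unboiled, suspect the blotting antibody. Check that its roughly 22 kDa band disappears with claudin-2 siRNA, and replace it if not.
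3. If a validated band stays flat in whole lysate, the staining reflects redistribution or cross-reaction with another claudin. Stain the knockdown cells to distinguish these, and add a 48 hour point in case protein lags.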